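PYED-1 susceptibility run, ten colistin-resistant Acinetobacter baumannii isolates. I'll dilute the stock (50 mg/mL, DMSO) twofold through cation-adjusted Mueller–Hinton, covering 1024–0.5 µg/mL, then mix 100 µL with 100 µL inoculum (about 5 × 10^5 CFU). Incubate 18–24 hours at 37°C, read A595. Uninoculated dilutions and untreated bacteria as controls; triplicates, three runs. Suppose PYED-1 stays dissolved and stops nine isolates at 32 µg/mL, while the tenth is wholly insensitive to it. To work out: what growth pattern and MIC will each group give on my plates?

Let's put the final concentrations on the board first. Adding an equal volume of inoculum halves our series, so the wells contain 512 down to 0.25 µg/mL.

Now we follow the DMSO. Diluting 50 mg/mL to 512 µg/mL leaves about 1% in the top well, and it halves along with the drug, reaching 0.064% at 32 µg/mL. Stopping Acinetobacter generally takes several percent or more. Even allowing for altered envelopes in colistin-resistant isolates, we are far below that at the endpoint. The insensitive isolate might grow slightly less densely at 1%, but its well should not clear.

Next we consider what the plate and broth might do. Plastic can adsorb an amphiphilic compound, and calcium and magnesium can compete with cationic agents at the cell surface. We would need to lose around half the activity to shift a full dilution. Adsorption on that scale is unlikely at tens of micrograms per millilitre, and the cations are part of the standard conditions defining the MIC. The compound stays dissolved, and our uninoculated dilutions correct for any absorbance from it or the broth.

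Then we check the inoculum. If 5 × 10^5 CFU is per well, we have 2.5 × 10^6 per mL, five times the usual density. That is worth adjusting for comparison with standard MICs, but it does not alter the pattern given inhibition at 32 µg/mL.

So we expect nine isolates to grow from 0.25 through 16 µg/mL and give clear wells, at blank-level A595, from 32 through 512, for an MIC of 32 µg/mL. The tenth should grow in every well, much like its untreated control, and we report its MIC as greater than 512 µg/mL.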